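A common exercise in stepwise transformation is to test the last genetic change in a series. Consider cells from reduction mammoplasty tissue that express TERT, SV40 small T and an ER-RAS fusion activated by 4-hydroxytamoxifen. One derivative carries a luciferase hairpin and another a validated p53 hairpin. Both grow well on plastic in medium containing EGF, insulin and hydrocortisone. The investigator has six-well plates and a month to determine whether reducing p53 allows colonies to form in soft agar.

The decisive choice is the medium for the first three days. With constant EGF, insulin and hydrocortisone, p53-intact cells may form so many colonies that knockdown adds little, possibly because the stress that engages p53 is missing. Delaying these supplements lowers the control count and exposes the difference.

1. Expand both lines in complete medium without inducer, then wash in supplement-free medium.
2. On day 0, seed in 0.35% agar over a 0.6% base. Both layers and the overlay must contain inducer and lack all three supplements.
3. Maintain these conditions through days 1 and 2.
4. On day 3, feed with inducer and the usual supplement concentrations. The equilibrated level is roughly feed concentration × feed volume ÷ total well volume, so 1 mL in a total of 4 mL gives quarter strength. Match volumes across wells.
5. Supply complete medium and fresh inducer every two to three days, and count at about three weeks.

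Pilot both lines with continuous and delayed supplements, including uninduced wells, and adopt the condition giving sparse control colonies and plentiful knockdown colonies. If complete medium already achieves this, no delay is needed. Persistently high controls call for checking for serum or pituitary extract and lengthening withdrawal, although this is unlikely to help if their p53 signaling is defective. If neither line grows, check viability and shorten withdrawal. Use adherent cultures to confirm RAS activation without supplements and to compare survival.

Three days is a working duration from one mammary system, and doxycycline induction may need different timing. The responsible supplement is unknown, while the agar concentrations, feeding intervals and endpoint are conventional. Because the assay may measure stress tolerance as well as anchorage independence, report p53-dependent colony formation after transient supplement deprivation.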